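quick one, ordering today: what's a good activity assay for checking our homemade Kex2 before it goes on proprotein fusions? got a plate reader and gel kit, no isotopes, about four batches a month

Order a fluorogenic dibasic AMC peptide sold as a Kex2 substrate, plus free AMC for a standard curve and black plates.

1. Mix 100 µM substrate with serial enzyme dilutions in 100 µl of 200 mM Bis-Tris pH 7, 1 mM calcium chloride and 0.01% Triton X-100.
2. Read for 20 minutes at 37 °C, with excitation at 380 nm and emission at 460 nm.
3. Subtract a no-enzyme blank, convert the initial slopes to units, and compare with a frozen aliquot of a good batch.

Dose your fusions by units, and run a small gel time course for each new one, since the peptide won't reveal buried sites or unwanted cuts. Keep EDTA out, as Kex2 needs calcium.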